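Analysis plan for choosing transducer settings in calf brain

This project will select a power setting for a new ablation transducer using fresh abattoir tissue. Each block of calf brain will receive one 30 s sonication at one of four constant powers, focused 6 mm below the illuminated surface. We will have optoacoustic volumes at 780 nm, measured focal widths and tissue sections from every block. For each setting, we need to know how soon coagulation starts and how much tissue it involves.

The conventional analysis would threshold signal gain at switch-off, but that could exclude the most thoroughly coagulated tissue. Although heat raises the signal, coagulated brain scatters more, probably reducing the light reaching the core. The focal trace can thus reverse mid-exposure and end below its neighbors, making an effective setting look weak. Our primary criterion will be interruption of the heating curve.

Preparation. We will record 10 s of baseline and express each voxel's signal S as (S − B)/B, with B its baseline median. Voxels falling from the first heated frames will be excluded as probable limited-view artifacts. Those that rise and later fall will be retained.

Averaging. Traces will be pooled in shells around the focus, initially 0.4 mm thick, using r = √(x² + y² + (z/h)²). Here z follows the beam, and h is axial divided by lateral focal width.

Classification. Each shell will be fitted with A(1 − exp(−t/τ)). Only sonication frames will enter, since cooling would mimic the decline we seek. A lesioned shell must rise above noise, show an interrupted rise and give R² < 0.95. The alternative for physiological motion, a minimum derivative below −5% per second, has little supporting evidence and should be unnecessary in excised tissue.

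Outcomes. Probable onset will be the time the innermost trace turns down. Volume will be reported as the range of (4/3)πhr³ between the inner and outer radii of the outermost lesioned shell.

Validation. Experience in other laboratories is inconsistent, and calf brain may behave differently. Before comparing settings, the analyst must use pilot sections to confirm that coagulation lowers the signal and to calibrate the thresholds. Unsonicated regions must remain flat. Volumes will be treated as coarse and possibly low, and onset times as unverified.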